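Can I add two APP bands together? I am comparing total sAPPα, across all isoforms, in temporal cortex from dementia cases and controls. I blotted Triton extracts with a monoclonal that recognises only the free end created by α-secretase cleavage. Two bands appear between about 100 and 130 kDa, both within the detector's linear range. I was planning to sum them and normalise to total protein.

Two bands arise because cortex makes APP isoforms of different lengths, and α-secretase cuts them all at the same site. The lower sAPPα band comes from APP695, while the upper comes from APP751 and APP770, which carry the Kunitz protease inhibitor (KPI) domain. Both belong in your total, so go ahead and add them.

Summing becomes misleading when the blot is probed with anti-KPI. That antibody can reveal an extra band near 100 kDa, possibly immature APP or APLP2, which neither sAPPα nor sAPPβ antibodies detect. One then measures only the upper, aligned band, and even that may include full-length APP.

Your monoclonal requires the cleaved end. The unidentified KPI-reactive material does not bind such antibodies, and any intact APP extracted by Triton lacks that free end. Dropping your lower band would simply discard real sAPPα.

Use consistent boxes, subtract local background from each band, add the two values and divide by the lane's total protein signal. Compare groups as planned, and report the result as total sAPPα.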